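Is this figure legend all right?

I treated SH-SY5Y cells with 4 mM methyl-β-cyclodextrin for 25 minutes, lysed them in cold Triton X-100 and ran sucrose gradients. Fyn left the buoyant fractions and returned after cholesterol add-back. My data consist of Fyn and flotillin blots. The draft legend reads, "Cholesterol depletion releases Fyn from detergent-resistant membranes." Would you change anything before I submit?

Best answer: For now, write, "Fyn flotation is cyclodextrin-sensitive and restored by cholesterol loading." Gentle treatment can strip phosphatidylcholine and sphingolipids while bulk cholesterol looks normal. Cholesterol might compensate for those losses, so rescue does not identify the missing lipid. Labs see different patterns, often including real cholesterol depletion, and you need to check yours.

Prepare detergent-free membranes from vehicle, treated, add-back and time-matched recovery dishes in at least three independent experiments. Assay cholesterol and protein, then quantify phosphatidylcholine and sphingolipids in chloroform and methanol extracts by mass spectrometry. Using amounts per milligram of protein, compute 1 − treated/vehicle for each class. Blot total Fyn and flotillin to exclude protein loss, and score flotation as buoyant signal divided by signal in all fractions.

Your original legend is supported if only cholesterol drops and add-back brings both cholesterol and Fyn flotation to baseline. An overshoot, or other lipids staying low, could mean compensation. Reproducing the shift by reducing cholesterol synthesis would provide independent evidence, especially as bulk assays can overlook surface losses.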